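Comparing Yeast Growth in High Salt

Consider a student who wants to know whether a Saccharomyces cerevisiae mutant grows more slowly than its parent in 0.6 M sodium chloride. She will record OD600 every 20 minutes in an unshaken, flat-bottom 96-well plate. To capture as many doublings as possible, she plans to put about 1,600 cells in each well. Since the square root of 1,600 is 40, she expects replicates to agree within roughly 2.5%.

Her calculation describes how many cells enter a well, but the measurement also depends on where they grow. Each founder sinks and builds a microcolony. When founders are scarce, these colonies remain apart, and the reader's narrow beam meets a different arrangement in every well. Replicate curves can therefore diverge far more than the count suggests. Light escaping between colonies should also lower the apparent OD, although the size of that error is poorly established.

Reproducible readings require an unbroken layer of settled cells. She should mix 100 µL of log-phase culture at a spectrophotometer OD600 of 0.02 with 100 µL of medium containing 1.2 M salt, pipetting gently three to six times. This gives 200 µL at OD600 0.01. Controls receive salt-free medium, and shaking stays off to avoid clumping.

That density is a starting point. She should first try several, in at least four wells apiece, and view the bottoms after a day, including those with salt. The right inoculum is the smallest that produces both a uniform lawn and overlapping curves.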